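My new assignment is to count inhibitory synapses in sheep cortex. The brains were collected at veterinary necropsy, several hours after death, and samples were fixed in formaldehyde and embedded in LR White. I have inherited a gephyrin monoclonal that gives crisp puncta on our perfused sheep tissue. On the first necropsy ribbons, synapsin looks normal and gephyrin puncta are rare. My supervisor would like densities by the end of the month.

Most people would add more antibody, then try gentler fixation or stripping the resin. But extra antibody cannot restore a lost epitope, gentler fixation risks other targets, and stripping harms ultrastructure. What changed here is tissue history, which can defeat a single clone almost entirely. PSD-95 clone K28/43 fails that way in embedded human autopsy cortex while its siblings work. I don't know whether gephyrin in sheep behaves similarly, so I need to test it.

I will ask the supplier for sibling clones, archived ones included, and titrate them on serial 70 nm sections from several necropsy animals. Perfused tissue or a good blot cannot settle this. Co-labeling with synapsin and an independent gephyrin antibody, I will look for puncta that span two or more sections, border terminals, and avoid nuclei and excitatory synapses, leaving out lipofuscin.

I will rank clones by reference-defined synapses detected per volume and by those detections divided by total puncta. I will only consider a low density biological if a second validated clone reproduces it.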